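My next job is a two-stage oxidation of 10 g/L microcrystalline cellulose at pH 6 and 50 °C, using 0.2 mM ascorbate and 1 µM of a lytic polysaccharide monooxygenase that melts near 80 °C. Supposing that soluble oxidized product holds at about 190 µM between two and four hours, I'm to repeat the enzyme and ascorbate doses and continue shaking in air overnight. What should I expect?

Running out of cellulose is the first thing people would ask about, but this much product represents only a tiny share of 10 g/L.

I'm more interested in the replenishment, since feeding a process more of something it already has in plenty can push it past its best. With these enzymes, a reaction on 1 mM ascorbate can stall with reductant to spare. Fresh enzyme alone then restarts it, while extra ascorbate can cut the yield, probably by generating peroxide.

Would I have any to spare? Each cleavage uses about one ascorbate, and 190 divided by 200 is 0.95, before counting side reactions or oxidized sites on the solid. The reductant would be essentially spent, so there is no surplus to build on, and enzyme alone would have almost nothing to run on. I'll add 1 µM enzyme with 0.2 mM ascorbate as written, and I expect production to resume.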